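A honey microbiologist would naturally assume that whatever antibacterial activity vanishes with catalase, a peroxide-destroying enzyme, belonged to peroxide. Yet catalase also weakens methylglyoxal, another antibacterial ingredient, for uncertain reasons, so peroxide can get too much credit.

My other reading concerned petals. Repeated potassium iodide treatment, intended to remove peroxide, also raises their superoxide signal, and nobody knows why. Altered cell shapes could reflect either oxidant. In both cases, one treatment changes two possible causes.

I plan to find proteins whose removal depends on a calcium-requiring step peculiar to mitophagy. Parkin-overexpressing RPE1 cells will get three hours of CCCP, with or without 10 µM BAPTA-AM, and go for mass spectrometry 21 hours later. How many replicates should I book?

My list would also come from one subtraction, which pools everything the drug affects. Here the second casualty is general autophagy, the disposal route that mitochondria share with other cargo. Stalling it would fill my list with false hits, and replication would only make them more convincing.

In these cells, 10 µM BAPTA-AM can suppress autophagic flux, whereas 5 µM inhibits clearance less strongly without detectably impairing flux, on limited evidence. So I'll first test vehicle, 2.5, 5 and 10 µM, with and without CCCP. Flux is the normalised increase in the autophagosome marker LC3-II after two hours of 200 nM bafilomycin. I'll choose a dose whose flux stays near vehicle, and calculate replicates from the effect at that dose.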